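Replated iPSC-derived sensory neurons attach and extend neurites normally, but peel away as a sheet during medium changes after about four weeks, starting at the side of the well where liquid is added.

Most likely the coating is degrading, and the interconnected neurons lift wherever pipetting catches an edge.

- Add 1 to 2 µg/mL laminin to the medium weekly. For the next plating, use 0.1% polyethyleneimine in borate buffer, rinsed thoroughly, under 10 to 20 µg/mL laminin.
- Reduce shear with half changes twice weekly, trickling warm medium down the wall through a wide-bore tip. Avoid vacuum aspiration.
- If you see large clumps joined by taut cables, plate about a third fewer cells. If dividing flat cells are forming a sheet, treat with 1 µM AraC for 24 to 48 hours shortly after replating.

Inspect wells before feeding, since edges already lifting point to coating or density. If peeling persists, switch from any glass to tissue culture plastic, or plate onto astrocytes.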